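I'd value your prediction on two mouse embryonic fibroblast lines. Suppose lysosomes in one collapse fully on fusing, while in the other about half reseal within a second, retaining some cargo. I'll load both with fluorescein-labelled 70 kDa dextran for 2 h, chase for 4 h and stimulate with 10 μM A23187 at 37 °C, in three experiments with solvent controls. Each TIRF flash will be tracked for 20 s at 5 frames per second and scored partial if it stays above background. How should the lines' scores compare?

After a four-hour chase, the dextran sits in lysosomes, where acidity largely quenches fluorescein. Calcium entry triggers fusion, the lumen neutralises, and you see a flash. With full collapse, the dextran spreads away and the spot returns to background. With quick resealing, some stays trapped near the membrane and remains visible, dimming gradually as the lysosome reacidifies.

Could slow, continuing escape pass for retention at 20 s? That would require cargo to linger for tens of seconds after full collapse. A 70 kDa dextran diffuses at roughly 30 μm² per second, so it leaves a micron-sized spot in a small fraction of a second. Even slowed tenfold or more beneath the cell, it should clear within a second or two. Your hundred frames are plenty to distinguish that from a lasting residue.

So I'd expect partial scores near zero in the collapsing line and approaching half in the resealing line, perhaps a little lower if some resealed lysosomes dim or retreat from the TIRF field.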